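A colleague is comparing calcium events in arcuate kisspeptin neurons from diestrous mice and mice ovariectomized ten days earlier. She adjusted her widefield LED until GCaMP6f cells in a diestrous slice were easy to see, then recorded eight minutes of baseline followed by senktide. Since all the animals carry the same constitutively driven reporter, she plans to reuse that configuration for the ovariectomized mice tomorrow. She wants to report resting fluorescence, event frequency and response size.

The configuration needs testing on ovariectomized tissue first. Expect those cells to be several times brighter between events, even with similar indicator protein and no more baseline events. They also respond more strongly to senktide, so their peaks could saturate the camera, and no later normalization would recover them.

She should pilot senktide in both groups. For resting fluorescence, she should first image every slice at one shared, nonsaturating setting and compare background-subtracted, event-free values, nesting cells within slices and mice.

If that setting buries diestrous events in noise, she should leave exposure and gain alone and vary the LED until baseline histograms match. A starting target is a 90th percentile below about 30% of camera range. Recording the delivered power lets her approximate the underlying brightness as (fluorescence − camera offset)/(power × exposure).

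She can then check peaks and bleaching, calculate ΔF/F0 = (F − F0)/F0 using resting fluorescence as F0, and detect events relative to each cell's noise. A larger F0 makes an equal rise look smaller. Brightness alone will not establish higher resting calcium.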